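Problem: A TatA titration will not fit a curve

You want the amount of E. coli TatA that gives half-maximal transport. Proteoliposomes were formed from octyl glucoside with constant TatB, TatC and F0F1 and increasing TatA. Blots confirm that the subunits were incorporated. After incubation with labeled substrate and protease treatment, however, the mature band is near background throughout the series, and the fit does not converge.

Most people first add more TatA or change detergent. Extra TatA helps only slightly, and octyl glucoside permits activity. The likely limitation is MPIase, a glycolipid without which these vesicles barely transport. Crude membrane extract will not reliably provide it, so obtain it purified from E. coli and rebuild the series.

1. For each point, disperse 13 mg of E. coli polar lipids by sonication at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, plus 1 mM dithiothreitol. Hold on ice with 5% octyl glucoside for 15 minutes.
2. Stir for half an hour at 4°C with 200 mg of Bio-Beads SM-2.
3. Add F0F1 to 1 µM, TatB and TatC at 100 µg apiece, and your chosen TatA amount (normally 100–1,000 µg). Keep mixing cold for at least three hours. Remove the beads and spin at 170,000 × g for an hour.
4. Prepare a common stock of donor liposomes holding 25% MPIase and 25% dioleoylglycerol relative to phospholipid.
5. Let donors supply one fifth of each sample's final phospholipid, bringing both additives to about 5%. Perform three freeze-thaw-sonication rounds and a 0.4 µm extrusion. This is the decisive repair.
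6. React with labeled precursor at 37°C for 45 minutes, including 1 mM each of ATP and MgSO4 and an ATP-regenerating system.
7. Apply 0.5 mg/mL proteinase K at 25°C for 20 minutes, followed by trichloroacetic acid.
8. Plot loading-corrected protected substrate over input. Count full-length protein, because imported molecules may never be processed.

Before fitting, require loss of protection when TatABC or F0F1 is omitted, a protonophore is present, detergent accompanies digestion, or the signal carries twin lysines. Check dioleoylglycerol-only donors too, as the evidence for MPIase is still narrow and its dose unoptimized. Expect low activity and a shallow response across the usual TatA range. Locating a midpoint may require smaller amounts.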